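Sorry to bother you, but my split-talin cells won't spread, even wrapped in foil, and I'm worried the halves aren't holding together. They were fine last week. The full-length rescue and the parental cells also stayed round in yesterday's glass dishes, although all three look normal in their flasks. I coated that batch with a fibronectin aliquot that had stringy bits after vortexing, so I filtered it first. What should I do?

The fibronectin coating is much the likeliest problem. Your parental and full-length cells failed too, so this doesn't point to the talin halves. Vortexing can aggregate fibronectin, and filtering the strings probably removed much of the protein. The flasks look fine because serum proteins support spreading on tissue culture plastic.

Discard that aliquot and its dishes. Thaw another undisturbed, mix gently, and dilute to 10 µg/mL in PBS without vortexing or filtering. Coat the glass for an hour at 37 °C or overnight at 4 °C, then rinse and keep it wet. Plate all three lines, keeping the split-talin cells in foil as usual. You should see spreading within an hour or two.

Alongside, put some of the same parental suspension on tissue culture plastic in complete medium. If those spread but the ones on glass don't, try another fibronectin lot and a fresh or plasma-cleaned batch of dishes. If they stay round on both after a few hours, suspect harvesting or the plating medium, so shorten the trypsin step, neutralize it fully and use fresh medium. Only if the split-talin cells alone fail would I check expression of both halves and stray light.

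If the next aliquot is also stringy, replace the stock and freeze it in single-use portions.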